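Warm pure histamine with the fluorescent label pyrenesulfonyl chloride, and a chromatogram can show three peaks where one was expected. All have the same mass, and they are probably isomers. The general point is that making a molecule detectable can give it new forms, however pure it was beforehand.

**Exercise**

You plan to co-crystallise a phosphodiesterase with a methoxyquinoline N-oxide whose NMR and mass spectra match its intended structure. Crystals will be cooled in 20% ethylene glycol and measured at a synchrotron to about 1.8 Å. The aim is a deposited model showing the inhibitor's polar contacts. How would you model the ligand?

**Solution**

X-rays make this ligand visible, as the label does histamine, and they too can cause reactions. The chemistry is different: a quinoline N-oxide's oxygen can shift onto carbon, probably during exposure, most likely forming the 2-quolone. Imposing the intended structure would then misplace the oxygen and miss an N–H donor. Histamine's peaks can simply be summed, but a structure requires knowing which form is present.

Your spectra describe only the stock, so let the crystal identify its contents. Before adding the ligand, clear the site of waters and calculate a difference map. Use the methoxy group to orient the ring, then locate the remaining oxygen. If it may be on carbon, refine both candidates, restraining N–O near 1.30 Å and C=O near 1.24 Å, and compare local difference peaks. Deposit the supported isomer, reporting what you added as well.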